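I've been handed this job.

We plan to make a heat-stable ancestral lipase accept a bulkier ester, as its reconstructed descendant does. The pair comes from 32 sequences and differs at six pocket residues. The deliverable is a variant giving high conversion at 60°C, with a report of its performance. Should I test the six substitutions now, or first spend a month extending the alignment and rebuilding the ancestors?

All six candidates come from one small dataset, and no assay of mine would expose a dating error that they inherited from it. Thin sampling can disguise later convergent gains as one ancestral change. The mutant then works, and its success gets mistaken for proof of what happened on that branch.

That may well be true of one of my six. But the deliverable contains no historical claim. I will measure conversion by an actual protein, and that result stays the same whenever the residue evolved.

I'll test now. I'll make the six single mutants, compare them with both parents at 60°C, and combine the useful changes. The report will state which substitutions are sufficient to improve conversion in this background.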